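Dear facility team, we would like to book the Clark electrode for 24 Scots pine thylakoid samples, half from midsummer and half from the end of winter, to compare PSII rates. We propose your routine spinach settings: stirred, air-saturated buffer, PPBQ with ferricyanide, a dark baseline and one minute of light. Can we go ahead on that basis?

Thank you for the details. You are transferring a method that assumes nothing much removes the product while it is being measured. Such assumptions can fail in new material, and a control won't reveal a loss that switches on together with the signal.

Pine thylakoids start consuming oxygen when the lamp comes on, despite both acceptors. On our spinach settings, your summer signal would be cut short and your late-winter one probably reversed, overstating the seasonal difference.

Please book the nitrogen line as well. For all 24 samples, purge the filled chamber to zero oxygen, add the thylakoids in darkness, and purge until it reads zero again, which takes around 8–10 seconds. Close off the gas, seal without bubbles and begin the minute of light without delay. Calculate net rates from the first linear part of each trace, before oxygen builds up.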